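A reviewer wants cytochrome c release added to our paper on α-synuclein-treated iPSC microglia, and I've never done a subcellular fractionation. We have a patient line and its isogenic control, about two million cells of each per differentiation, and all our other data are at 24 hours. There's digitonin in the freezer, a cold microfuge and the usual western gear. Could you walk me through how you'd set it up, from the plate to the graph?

I'd use digitonin, which opens the plasma membrane while sparing mitochondria and needs few cells.

1. Plate about 300,000 cells per 12-well plate well. For each line, run vehicle, α-synuclein at 8 and 24 hours, and staurosporine (1 µM, 4 hours). The earlier time catches release before dying cells leak.
2. Beforehand, test 25, 50, 100 and 200 µg/mL digitonin on spare microglia of each line. Choose the lowest that releases GAPDH while leaving cytochrome c in the pellet.
3. Pellet floating cells from the medium (800 × g, 10 minutes, 4°C), pool with gently detached cells, and wash in cold PBS. Don't freeze them. Respin the medium (10,000 × g, 30 minutes) and lyse this vesicle pellet in 40 µL RIPA. Microglia may export cytochrome c in microvesicles without leaking, so cytosol alone could misrank your lines.
4. Resuspend the cells in 40 µL PBS with digitonin and protease inhibitors for 5 minutes on ice.
5. Spin at 1,000 × g for 5 minutes at 4°C, then clear the supernatant at 12,000 × g for 10 minutes. This is your cytosol. Lyse these two pellets together in 40 µL RIPA.
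6. Run equal volumes of all three fractions on a 15% gel and transfer to 0.2 µm PVDF (100 V, 1 hour). Probe for cytochrome c, GAPDH and COX IV, which should be absent from cytosol and flags mitochondria among the vesicles.
7. From unsaturated bands, divide cell pellet cytochrome c by COX IV, provided that holds steady. Plot percentage loss from each line's vehicle, showing three or more differentiations as paired points. Show cytosol and vesicles alongside, calling any unrecovered loss net depletion.

If the bands are too faint, immunostain for cytochrome c and TOM20, and score cells blind for loss of mitochondrial staining.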